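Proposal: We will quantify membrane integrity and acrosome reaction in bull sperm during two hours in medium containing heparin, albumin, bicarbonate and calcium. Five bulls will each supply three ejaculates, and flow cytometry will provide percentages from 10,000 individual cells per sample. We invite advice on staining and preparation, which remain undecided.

Review: Counting individual cells omits any that stick together, and omissions tied to cell behaviour skew the result. Migration assays likewise undercount when cells cross a membrane and then fall off it. Your missing cells may be the liveliest, making the medium seem harmful.

Motile stallion sperm agglutinate under capacitating conditions, so live staining understates integrity by roughly 20–30 points and inflates total acrosome reaction. I suspect this in bulls too, but it needs testing. Pilot a fixable viability dye, then 2% paraformaldehyde, then dispersal with 1% Triton X-100 and Accumax, alongside live staining. Examine both for clumps. Adopt the fixed method if live-stained integrity falls well short of total motility and dispersal removes the shortfall.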